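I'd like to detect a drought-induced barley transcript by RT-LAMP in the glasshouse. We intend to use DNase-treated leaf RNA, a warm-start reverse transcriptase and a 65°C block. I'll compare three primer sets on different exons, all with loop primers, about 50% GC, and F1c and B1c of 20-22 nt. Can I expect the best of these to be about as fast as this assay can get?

Your candidates differ in position but share an assumption, which is that a self-pairing segment needs as many bases as one that captures another molecule. It probably needs fewer, because its partner is attached, and excess length may promote unproductive folding. A comparison can't reveal a handicap that every entrant carries.

All three sets have full-length F1c and B1c stems, so you could mistake the winner's time for the limit of the chemistry. With DNA templates at 65°C, shortening both stems often lowers background or saves time, sometimes about a quarter of it. The evidence is narrow, and if reverse transcription limits your rate, you may gain less.

To find out, take your best set and remove bases from the 5′ ends of FIP and BIP together. Aim for stems of 17, 15-16, 14 and 12 nt, with Tm around 57, 52, 47 and 40°C. Stop there, since stems near 10 nt can slow the reaction. Run all four beside the original for 90 minutes, with replicate RNA positives and no-template controls. Keep the fastest of the cleanest, and check it with about 20 negatives and a dilution series in leaf extract, because an earlier signal doesn't establish a better detection limit.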